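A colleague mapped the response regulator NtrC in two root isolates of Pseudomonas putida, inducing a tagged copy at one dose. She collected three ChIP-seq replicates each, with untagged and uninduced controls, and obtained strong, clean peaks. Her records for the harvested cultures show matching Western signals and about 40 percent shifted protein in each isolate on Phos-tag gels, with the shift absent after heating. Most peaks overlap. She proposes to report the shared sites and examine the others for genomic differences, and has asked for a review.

Go ahead with the comparison at the existing dose. The design supports it.

The reason to question such a design is that equal amounts of a response regulator can conceal roughly fivefold differences in phosphorylation. Sites can then go missing from either strain's list, and it is worth running both strains at low and high induction. Here, however, abundance and phosphorylated fraction both match in the cultures used for ChIP, and the heated control supports the identity of the shifted band. There is no imbalance for a second dose to address.

The analysis should proceed as follows.

1. Call peaks with the same settings in both isolates, for example enrichment above four and an irreproducible discovery rate below 0.05. Use the controls to identify artifacts.
2. Align the genomes and pair corresponding regions, so that differing coordinates do not masquerade as differing targets. Count sites passing in both isolates as shared.
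3. Plot one isolate's enrichment against the other's for every site, with promoter and non-promoter peaks in separate panels. This reveals differences in strength that an overlap count misses.
4. Revisit unmatched sites with a relaxed enrichment threshold. Describe a peak just below the cutoff as borderline.
5. Inspect the remaining candidates for absent genes or promoter changes. Report any without an explanation as unexplained binding differences.
6. Consult ntrC mutant transcriptomes before describing sites as directly regulated, since only a minority may qualify.
7. Include the Western and Phos-tag measurements in the report, and state the dose and growth conditions to which the conclusions apply.

Evidence on how much phosphorylation distorts these comparisons is limited and varies among laboratories. If she later adds an isolate or changes the medium, she should check the gels again. The present comparison needs no further ChIP-seq.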